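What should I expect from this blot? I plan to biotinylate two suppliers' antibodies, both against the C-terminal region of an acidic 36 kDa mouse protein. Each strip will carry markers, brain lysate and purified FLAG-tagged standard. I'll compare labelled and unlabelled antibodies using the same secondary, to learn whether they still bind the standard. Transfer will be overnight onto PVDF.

Your two reagents recognise the same region, and tests with a common weakness can be wrong in unison. In some mice, for instance, two different tissue stains both miss a repeat protein that extracts contain, possibly because its shape hides it from both. On a Western, overlapping antibodies can probably share a strong off-target band, which a tag-slowed standard may seem to endorse over a fainter, lower, genuine one.

That may well happen in your brain lane. But it misleads only someone assigning an endogenous band, and your answer comes from the purified protein, whose identity is already known.

Go ahead. If binding survives, expect the labelled and unlabelled antibodies to show the standard at the same position, quite possibly above its calculated mass. Use equal antibody concentrations and exposures, and compare that lane across strips.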